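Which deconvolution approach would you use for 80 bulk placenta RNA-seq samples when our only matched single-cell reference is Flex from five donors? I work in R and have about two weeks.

I'd use BayesPrism, which runs in R and tolerates differences between reference and bulk reasonably well. That matters because Flex counts carry probe biases that your bulk data won't share. Five donors is enough.

1. Spend the first three days on the reference. Remove doublets, keep about 8 to 12 cell types with at least 50 to 100 cells each, and label fetal and maternal macrophages separately where possible. Check syncytiotrophoblast carefully, since dissociation loses most of it. If it's scarce, use a public placental single-nucleus reference of similar gestational age.
2. Supply raw counts for shared protein-coding genes, dropping mitochondrial, ribosomal and sex chromosome genes. Use plot.bulk.vs.sc to check concordance, then run with defaults on cell type markers.
3. Test on pseudobulks, leaving out one donor at a time, and merge types that get confused. This won't test platform bias, so also compare your bulk estimates with known markers and any histology.
4. In week two, run MuSiC as a cross-check and trust the trends that agree. Bisque becomes attractive if your five donors also have bulk data, although that is a small training set.

Treat the results as RNA fractions, best compared across samples within a cell type. Include gestational age, fetal sex and delivery mode in downstream models, and check high decidual fractions, which often reflect sampling.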